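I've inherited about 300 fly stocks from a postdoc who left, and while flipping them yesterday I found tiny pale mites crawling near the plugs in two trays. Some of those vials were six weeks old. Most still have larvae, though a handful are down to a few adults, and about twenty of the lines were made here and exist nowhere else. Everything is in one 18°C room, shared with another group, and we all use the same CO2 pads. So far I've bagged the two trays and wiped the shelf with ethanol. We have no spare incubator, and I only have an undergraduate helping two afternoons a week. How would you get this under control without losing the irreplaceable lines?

Rescue the twenty unique lines and weak stocks first, then outpace the mites with rapid transfers. They're probably food mites, which thrive in old vials.

- Transfer adults to tightly plugged vials every two or three days, three times, and keep duplicates from the last transfer.
- For failing lines, move brushed, inspected pupae onto fresh food. Keep originals quarantined until offspring appear.
- Quarantine in trays over soapy water in another room. Room temperature speeds recovery.
- Freeze discarded vials for 48 hours, wash trays and clean pads after every use.
- Tell the other group today, and have your undergraduate inspect the remaining stocks.

Check weekly for two months and flip at least monthly. If mites persist, restart from dechorionated embryos, or reorder public lines.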